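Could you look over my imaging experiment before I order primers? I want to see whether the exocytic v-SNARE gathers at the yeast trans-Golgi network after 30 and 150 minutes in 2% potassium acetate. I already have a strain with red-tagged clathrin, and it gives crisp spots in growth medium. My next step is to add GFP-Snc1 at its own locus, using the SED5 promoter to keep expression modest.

Order primers for SNC2 and DRS2 as well, and make those your main reporters. Give Snc2 a single N-terminal GFP at its own locus with your chosen promoter. It remains bright on enlarged trans-Golgi compartments in acetate, whereas Snc1 fades into a haze in almost every cell and would suggest that nothing gathers there. Build Snc1 only as a comparison. Replace tagged clathrin with Drs2 bearing three C-terminal mCherry copies, because starvation releases clathrin but Drs2 spans the membrane. At both times, establish how many cells have spots in each color before assessing colocalization.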